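Subtracting one absorption spectrum from another is meant to reveal which pigments a mutation changes in a photosynthetic complex. Yet purified complexes can carry unequal amounts of loosely clinging pigment, which mimics a built-in change. Biochemists pass both samples through another gentle separation and trust only the differences that survive.

Microscopists meet a related problem with caveolae, tiny pits in the cell membrane. A protein on a neighbouring, clathrin-coated pit can overlap a caveola in the image and seem to be part of it. Labelling clathrin exposes the confusion. In both fields, something that is merely close gets counted in.

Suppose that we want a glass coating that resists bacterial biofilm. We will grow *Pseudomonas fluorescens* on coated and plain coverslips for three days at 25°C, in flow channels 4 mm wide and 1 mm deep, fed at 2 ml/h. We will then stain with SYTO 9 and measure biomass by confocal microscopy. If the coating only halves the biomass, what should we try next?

Before changing the chemistry, consider that this measurement accepts anything near the surface as attached to it. Such counts run high, and proportionally highest where little truly belongs. The biofilm is our pigment complex, and bacteria resting on the glass are the clinging extras. So slow a current may leave them even on a coating that they cannot grip, and an excellent product could be discarded. For a coating this is a suspicion, but it is easily tested.

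The biochemists' remedy suits us better than the microscopists', because loose and attached bacteria take up the same dye. Using spare plain-glass channels, raise the flow in steps until drifting cells vanish and biomass levels off, with established structures intact. Flush every test channel at that rate, for the same time, with medium at 25°C. Then restore the growth flow, add propidium iodide alongside SYTO 9 to reveal damaged cells, and compare the surfaces by the living biomass that remains.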